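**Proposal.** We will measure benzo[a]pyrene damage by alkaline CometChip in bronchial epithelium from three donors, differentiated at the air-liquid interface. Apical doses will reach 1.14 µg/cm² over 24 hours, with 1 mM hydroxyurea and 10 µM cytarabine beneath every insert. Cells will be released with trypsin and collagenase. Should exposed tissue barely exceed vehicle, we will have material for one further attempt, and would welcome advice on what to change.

**Review.** A step meant to make the effect visible is applied to every group, and nothing shows what it does alone. Such a step can carry the controls towards the very outcome under study, leaving little contrast. In yeast, an hour's warming to disable a mutant protein can also suppress stress granules in normal cells, possibly through heat-induced chaperones, and so hide a true defect.

Here the enabling step is repair inhibition, and the shared outcome is broken DNA. A flat response might persuade you that these donors are resistant, or that they need more inhibitor, when the baseline has simply risen. Nor would I add benzo[a]pyrene, as cytotoxicity can appear near your top dose.

Lower the inhibitors, preferably before the first attempt. Differentiated cultures tolerate less than monolayers do, for reasons not yet known, and your concentrations damage their vehicle controls. Try 0.25 mM hydroxyurea with 2.5 µM cytarabine, alongside half, double, the original strength and none. For each donor, test these with vehicle and 0.57 µg/cm² benzo[a]pyrene, and keep a noncytotoxic pair that separates the two while controls remain around 20% tail DNA.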